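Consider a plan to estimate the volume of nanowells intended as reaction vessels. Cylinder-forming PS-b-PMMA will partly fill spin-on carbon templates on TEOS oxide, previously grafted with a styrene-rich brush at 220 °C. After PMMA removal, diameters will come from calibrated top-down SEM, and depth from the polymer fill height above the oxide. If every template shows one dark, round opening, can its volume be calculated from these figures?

Magnification error is the familiar concern, and the calibration disposes of it. The depth, however, is inferred from above, in a structure bounded by two materials that share one surface treatment. Such boundaries need not favour the same block. When the lower one favours the extractable block, it can hold a film of it, roofed over by the insoluble blocks joined to it, while the top looks perfect.

Here that roof would be PS, and it would become the real bottom of the vessel. The calculation would overstate the volume, perhaps by more than half, and would assign the well an oxide floor that it lacks.

The images therefore establish only the mouths. A brush that makes carbon PS-wetting can leave TEOS PMMA-wetting, for reasons not yet established, and the cylinder then stops on a PS plug tens of nanometres thick. Measure the open depth by cross-sectional TEM after PMMA removal, at the fill level to be used. If the wells must reach oxide, clear the measured plug and the brush with directional oxygen plasma, and measure both depth and diameter again before calculating volume.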